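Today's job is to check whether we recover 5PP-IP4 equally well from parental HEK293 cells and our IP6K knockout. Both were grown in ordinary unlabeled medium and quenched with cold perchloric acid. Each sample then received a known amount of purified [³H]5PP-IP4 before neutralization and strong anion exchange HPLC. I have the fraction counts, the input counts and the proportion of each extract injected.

Would anything else contribute to this peak? When cells are fed [³H]inositol, it can be mostly IP6K-dependent yet include an unknown species that outlasts the knockout, while an earlier IP5 peak grows and needs its own window.

Our cells were never labeled, though. Their own inositol phosphates are invisible to the counter, and acid stopped their enzymes before the tracer arrived. I can therefore take the whole background-subtracted peak as recovered tracer. I will correct for the proportion injected, divide by input counts, and compare the two genotypes directly.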